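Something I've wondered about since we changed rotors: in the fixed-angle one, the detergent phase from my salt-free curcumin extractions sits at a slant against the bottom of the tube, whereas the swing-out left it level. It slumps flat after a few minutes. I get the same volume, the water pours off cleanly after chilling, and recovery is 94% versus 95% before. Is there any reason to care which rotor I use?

No, use whichever is free. The detergent phase collects at the point farthest from the axis, which is the outer side of the tube bottom in a fixed-angle rotor and the tip in a swing-out. Being a viscous liquid, it then levels under gravity. With the same volume and clean decanting, 94% versus 95% is well within normal extraction scatter.

Just match the g-force rather than the rpm when swapping, and let the phase slump before chilling so that it stiffens in the bottom of the tube.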